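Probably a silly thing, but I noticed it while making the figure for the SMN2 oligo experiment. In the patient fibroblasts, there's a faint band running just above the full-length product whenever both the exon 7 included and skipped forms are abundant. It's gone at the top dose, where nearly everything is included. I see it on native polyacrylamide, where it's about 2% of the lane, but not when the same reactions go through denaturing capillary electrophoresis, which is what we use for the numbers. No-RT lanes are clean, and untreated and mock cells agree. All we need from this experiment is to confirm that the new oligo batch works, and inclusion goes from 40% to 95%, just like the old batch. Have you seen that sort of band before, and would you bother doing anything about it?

That is almost certainly a heteroduplex, and I wouldn't do anything about it. It is a familiar sight in splicing RT-PCR, and your new batch has passed, with inclusion going from 40% to 95% just like the old one.

In late PCR cycles, a strand of the included product can anneal to a complementary strand of the skipped product. The 54 bases of exon 7 loop out, and that bulge slows the molecule on a native gel. Your observations all fit:

- It appears when both forms are abundant and disappears at the top dose, where there is little skipped product to pair with.
- It is absent on denaturing capillary electrophoresis, where the strands separate. A real longer splice product would still give its own peak.
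- The clean no-RT lanes argue against DNA contamination.

Your numbers are unaffected, because each strand is counted at its true length on the capillary. Even on the gel, a band that makes up 2% of the lane and contains one strand of each form would barely move the estimate.

For the figure, leave the band in, mark it with an asterisk and add a line to the legend such as, "The asterisk marks a presumed heteroduplex of the included and skipped products, which was not detected under the denaturing conditions used for quantification."

If you ever want a cleaner gel, use a few fewer cycles, or dilute the product tenfold into fresh PCR mix and run three more cycles, which converts most heteroduplexes back to ordinary duplexes. Neither is needed here, so go ahead and use the batch.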